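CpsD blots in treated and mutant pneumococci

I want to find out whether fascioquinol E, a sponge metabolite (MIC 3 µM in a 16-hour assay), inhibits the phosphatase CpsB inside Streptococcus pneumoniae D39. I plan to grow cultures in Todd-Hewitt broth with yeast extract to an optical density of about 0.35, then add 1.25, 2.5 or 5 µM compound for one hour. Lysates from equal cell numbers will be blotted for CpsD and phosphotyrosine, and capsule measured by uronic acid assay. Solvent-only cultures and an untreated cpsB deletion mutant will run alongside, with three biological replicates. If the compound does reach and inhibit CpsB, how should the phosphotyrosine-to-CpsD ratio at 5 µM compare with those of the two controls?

CpsD phosphorylates its own tyrosines and CpsB removes those phosphates, so inhibiting CpsB should increase phosphotyrosine per unit of CpsD. If the experiment misled despite a normal solvent control and a strongly phosphorylated mutant, the likeliest blind spot would be toxicity, since neither control meets the compound. The top dose exceeds the MIC, and because cpsB deletion mutants are viable, the growth inhibition probably involves another target.

To erase the expected rise, that toxicity would have to deplete ATP or lyse much of the culture before phosphorylated CpsD accumulated. The MIC, however, describes a small inoculum held back for 16 hours. Here a culture roughly a hundred times denser receives less than twice that concentration for one hour, with much more cell material to absorb a lipophilic compound. Some slowing of growth is plausible, but wholesale killing is considerably less likely. Slower growth alone would not stop an existing kinase from working, and normalising to CpsD corrects for changes in its abundance. Viable counts at harvest would confirm this, while a matching trend at the two lower doses would argue against a nonspecific stress response.

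A second possibility is that an hour is too short for any change to appear. That would require very slow phosphate turnover, which is unlikely for a regulatory cycle over a period comparable to one or two generations. The concern applies more to capsule, since material made before treatment remains on the cells. A small uronic acid change would therefore not contradict a clear blot.

If the compound reaches and inhibits CpsB, the phosphotyrosine-to-CpsD ratio at 5 µM should be clearly above the solvent control and most likely below that of the deletion mutant, approaching it only if inhibition is nearly complete. The mutant lacks the enzyme permanently, whereas treatment is brief and probably partial. The lower doses should give smaller increases.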